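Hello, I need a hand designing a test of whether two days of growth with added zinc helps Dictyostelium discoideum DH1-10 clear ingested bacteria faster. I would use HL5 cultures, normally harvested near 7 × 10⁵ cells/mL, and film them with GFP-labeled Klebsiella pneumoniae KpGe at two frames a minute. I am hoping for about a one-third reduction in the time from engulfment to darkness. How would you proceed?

Time your untreated cells first. Sparse cultures are expected to finish within a few minutes, so a one-third reduction could amount to only a couple of frames. DH1-10 grown in HL5 to 2–5 × 10⁶/mL gives KpGe fluorescence a half-life of about a quarter of an hour, leaving more room.

Film your usual culture beside one grown to 3 × 10⁶/mL, with equal amoeba numbers and a shared bacterial suspension. Score uptake and about 30 bacteria apiece, on two occasions. Keep your routine if it is already slow, and switch if only the dense culture is slow and feeds well.

Then match zinc and control densities at harvest and run eight independent comparisons, checking for similar uptake. For each, compute 100 × control area / zinc area under Kaplan–Meier fluorescence curves from 0 to 75 minutes. Above 100 means faster clearance at that density.

Her labmate asked, "Can we count on thicker cultures slowing our cells down?"

"No. Density is only the likely reason for that slow baseline, and your stock could differ. If both cultures are fast, or the dense one feeds badly, stay sparse and try shorter frame intervals with more bacteria scored."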